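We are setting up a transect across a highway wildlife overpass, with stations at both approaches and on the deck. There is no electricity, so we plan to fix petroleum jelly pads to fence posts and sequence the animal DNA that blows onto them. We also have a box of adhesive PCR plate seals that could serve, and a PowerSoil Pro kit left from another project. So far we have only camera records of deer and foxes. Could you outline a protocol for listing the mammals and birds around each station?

Change both the collector and the kit, to dry sterile cotton gauze extracted with DNeasy Blood & Tissue. A tacky surface seems the better trap, but what it catches must also extract and amplify. Expect greasy gauze to give roughly half as many taxa. Cotton can lose that whole advantage with another kit, and bead-beating kits such as yours do especially poorly. Leave out the seals, which give off-target PCR bands that resist troubleshooting.

1. Cut the gauze into 7.5 cm squares and mount it on decontaminated steel rings, open to both falling and windblown particles.
2. Hang more than twelve per station if you can, since a handful will miss many species. Carry field blanks too.
3. Retrieve them after two days and freeze them at −20°C.
4. Extract each square whole, lysing for one hour without bead beating. Elute twice with 50 µL, incubating for five minutes before the first spin.
5. Amplify with a general vertebrate primer pair and, separately, a mammal pair with a human blocker, because each finds animals the other misses. Start at 40 cycles, adjust until the bands are clean and of the expected size, and pool triplicate reactions for sequencing.
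6. Count wild taxa per collector. List livestock and pets separately, since even weak workflows find them, and do not judge success by total DNA concentration.
7. Plot cumulative taxa against collector number for each station, and add collectors while the curve rises. A species you miss may still be present.

The evidence for this pairing is limited, and some of cotton's advantage may come from collector size and mounting. You can check it at the overpass by hanging equal-sized dry and greased squares side by side on identical rings and assigning kits at random.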